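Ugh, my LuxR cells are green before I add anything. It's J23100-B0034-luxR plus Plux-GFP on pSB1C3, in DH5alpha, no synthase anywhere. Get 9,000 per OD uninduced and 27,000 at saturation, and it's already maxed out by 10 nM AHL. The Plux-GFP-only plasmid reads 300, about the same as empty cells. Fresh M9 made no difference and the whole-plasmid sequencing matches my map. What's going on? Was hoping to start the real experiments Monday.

You're most likely making far too much LuxR. J23100 with B0034 on pSB1C3 is very strong expression, and at that level LuxR can activate Plux without AHL. Saturation by 10 nM fits, and your Plux-only control shows the promoter itself is quiet.

The other candidate is read-through from J23100 into GFP, which that control wouldn't reveal. Check your map today. If luxR points towards Plux-GFP without a good terminator between them, this becomes the favourite, so add B0015 or flip the cassette. To distinguish them experimentally, put an in-frame deletion in luxR's DNA-binding domain. Background near 300 implicates LuxR, while continued brightness means read-through.

I'd go straight to rebuilding, and cut hard. Swap luxR's B0034 for B0033, nominally 1% as strong, leaving GFP's RBS alone and fixing the terminator if needed. Induced signal may even rise, since excess activator can depress it. The best level for LuxR needs testing, so in parallel by PCR try B0033 with an inefficient start codon, and J23114 and J23117 in place of J23100 with the original RBS. Pick colonies that look dark without AHL, then test zero and 0.1 nM to 1 µM, since the dark ones can also be dead sensors. Expect to need more AHL than before, and choose the best fold induction with your working dose ten to twenty times above the EC50. If they all still leak, move to a low-copy backbone such as pSB3K3.

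Monday is tight unless you already have primers, so allow about a week. If you have the iGEM distribution, try BBa_T9002, a ready-made LuxR GFP receiver. Your current threefold response will do for rehearsing the protocol, but I'd hold the real measurements for the rebuild.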